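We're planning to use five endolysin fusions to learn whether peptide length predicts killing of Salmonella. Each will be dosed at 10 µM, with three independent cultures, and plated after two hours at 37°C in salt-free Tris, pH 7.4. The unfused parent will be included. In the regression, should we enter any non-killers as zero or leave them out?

Unequal molecular weights would be the usual worry, but molar dosing takes care of that. The harder issue is that every point will come from a different molecule under identical handling. Changing a molecule can shift the conditions it needs, so a poor fit to the protocol can pass for an intrinsic property. With nanobeads, sonication that disperses plain particles can inexplicably clump amine-coated ones, faking an effect of surface chemistry.

Your buffer and two-hour cutoff could likewise fake an effect of length. Zeros would understate suppressed enzymes, and exclusion would hide them. A fusion with no measurable killing in salt-free Tris at pH 7.4 can kill in HEPES at that pH, or within hours in Tris at 8.0. We don't know the reason, or whether length matters to it.

Before fitting anything, run all six proteins in both buffers at 20 mM and both pH values, plating at 0, 1, 3, 6 and 12 hours. Calculate log10(control CFU/treated CFU) with controls matched for buffer, pH and time. Keep the near-zero values, labelled by condition, and ask whether the length trend holds across all four solutions.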